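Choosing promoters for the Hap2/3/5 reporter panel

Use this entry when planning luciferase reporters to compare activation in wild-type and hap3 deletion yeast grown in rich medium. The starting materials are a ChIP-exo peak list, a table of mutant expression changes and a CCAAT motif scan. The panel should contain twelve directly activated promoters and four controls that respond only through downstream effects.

The controls would be chosen for lacking peaks, yet ChIP-exo can omit roughly a third of occupied Hap2/3/5 sites. Genes beside omitted sites need the factor about as often as those beside sites detected by both ChIP and footprinting.

1. Take responsive promoters with a peak over a motif as positives, since that combination is good evidence of direct control.
2. Count how many independently established targets have peaks. Poor recovery makes absence a weak reason to choose a control.
3. Before cloning, look up missed targets and responsive, motif-bearing promoters in another good ChIP dataset, which can restore most omissions.
4. Treat dependent promoters with a proximal motif as possible positives. How reliably a motif alone signals binding is unknown, but two blank maps don't rule binding out.
5. If known targets remain absent too, pair each candidate reporter with a motif-mutated copy. Loss of Hap3-dependent activation supports direct control.
6. Fill the control slots with responsive promoters lacking both peaks and motifs, so that untested candidates stay out of your baseline.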